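In trypanosomes, faulty transcription stops can leave local peaks of antisense RNA. These show up when only molecules with poly(A) tails are sequenced, yet nearly disappear in a broader preparation, probably swamped by unchanged RNA. Deeper sequencing won't enlarge them, because measuring a mixture more precisely does nothing to unmix it.

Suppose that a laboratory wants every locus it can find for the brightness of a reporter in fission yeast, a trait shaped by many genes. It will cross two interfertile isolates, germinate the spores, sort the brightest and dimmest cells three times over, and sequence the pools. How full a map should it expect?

Here the mixture is a stretch of chromosome, inherited whole and sorted on the sum of its effects. Repeated sorting, like deeper sequencing, mostly firms up that sum. And while unchanged RNA only dilutes a signal, a neighbouring allele can subtract from it. The map may be blank where several loci lie.

In budding yeast, intercrossing before selection can yield more loci as well as narrower peaks, probably by parting opposed neighbours. Results differ among laboratories, and in fission yeast this is only a suspicion. To test it, take a large, unselected population through two more rounds of random mating and sporulation, then sort its 5% tails alongside those of the original progeny. Count replicated peaks at equal false discovery rates, and budget for those meioses ahead of the second and third sorts.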